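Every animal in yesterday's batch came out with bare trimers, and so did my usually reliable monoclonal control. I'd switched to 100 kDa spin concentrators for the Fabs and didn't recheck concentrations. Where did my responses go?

Almost certainly into the concentrator flow-through. A Fab is about 50 kDa, so much of it passes through a 100 kDa membrane, and your complexes were probably set up with far too little. Losing the monoclonal too fits, assuming it went through the same step.

If you still have the filtrates, keep them cold. Measure A280 on both filtrate and retentate against the matching buffer, taking about 1.4 as 1 mg/mL. Since the filtrate may be dilute, also run a nonreducing gel and look for a band near 45 to 50 kDa.

- If the Fab is in the filtrate, recover it on a 10 kDa concentrator, keeping each animal separate. It should be perfectly usable. A 30 kDa unit is faster, with a little more risk of loss.
- If the retentate is nearly empty and the filtrates are gone, digest fresh IgG from your reserve serum. Check the retentates first, as some may hold enough for a scaled-down complex.
- If there is plenty of intact Fab in the retentate, or the control never saw those concentrators, suspect the shared trimer. Confirm the construct and lot, test binding to an untouched monoclonal aliquot by BLI or ELISA, and change to a proven lot if it fails.

Before committing the animal samples, make one complex with the recovered control at roughly two to three Fabs per binding site. Once that shows decorated trimers, repeat the batch with your usual amounts, typically 0.5 to 1 mg of polyclonal Fab per 15 µg of trimer overnight, measuring each concentration just before mixing.

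If you purified yesterday's complexes by SEC, you may already have confirmation: the normally large free Fab peak will be tiny or missing. Either way, record the batch as a technical failure, since it says nothing about how the animals responded.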